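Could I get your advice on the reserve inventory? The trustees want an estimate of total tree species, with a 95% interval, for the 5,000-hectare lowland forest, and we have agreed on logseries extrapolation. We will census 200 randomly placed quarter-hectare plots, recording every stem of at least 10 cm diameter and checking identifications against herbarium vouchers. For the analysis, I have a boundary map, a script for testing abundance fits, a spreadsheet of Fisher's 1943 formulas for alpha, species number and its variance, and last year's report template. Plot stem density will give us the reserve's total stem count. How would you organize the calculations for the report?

Your point estimate is straightforward, but I would be wary of taking its interval from the spreadsheet. Random placement should give a sound stem total, and vouchers limit false rare species. The diameter threshold simply means that you are estimating species with stems of at least 10 cm.

Fisher's variance describes repeated sampling of independently encountered individuals from a community. Evaluated at the reserve's stem count, it does not describe the error in predicting the other 99% of the forest from your 50 hectares. Suppose you count 25,000 stems and alpha is 100. You would see about 550 species and predict about 1,010, with Fisher's formula suggesting roughly plus or minus 16. Allowing for uncertainty in alpha and chance variation in the number of unseen species brings that nearer to plus or minus 60, even in a perfectly mixed forest.

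Your plots also collect neighbors, and neighboring trees often belong to the same species. That clumping is likely to lower fitted alpha and add uncertainty, although 200 scattered plots should soften the effect. Simply bootstrapping plots is a poor remedy because resampling drops rare species and never supplies unseen ones. Nor can a good abundance fit confirm that the logseries holds among species too rare to encounter.

I would calculate total stems from mean plot density and mapped area, fit alpha to the pooled counts, run your fit test, and extrapolate with S = alpha × ln(1 + N/alpha). Replace only the interval calculation. Simulate a few thousand logseries reserves across plausible alpha values, with clumping and density variation matched to your plots, then sample 200 plots from each and repeat the estimate. Multiply your estimate by the 2.5th and 97.5th percentiles of true richness divided by estimated richness, and present those limits to the trustees as conditional on the logseries.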